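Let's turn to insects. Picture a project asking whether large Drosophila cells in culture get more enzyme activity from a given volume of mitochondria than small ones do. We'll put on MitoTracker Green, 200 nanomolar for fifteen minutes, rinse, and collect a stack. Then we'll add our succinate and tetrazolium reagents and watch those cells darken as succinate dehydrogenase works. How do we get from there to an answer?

You'll want to divide the darkening rate by the fraction of the cell that mitochondria occupy. That arithmetic is right, but it assumes that measuring the denominator left the numerator alone. There are mammalian cells in which this very staining routine lowers the enzyme's maximal rate. You can wash them extensively, you can provide an artificial electron carrier, and the rate is still down.

We don't know that about fly cells, so we ask them. Take sister wells from a few independent cultures. One gets nothing, one gets the entire procedure minus MitoTracker, and one gets the stain. Image them all alike and compare rates.

If nothing falls, keep your stain. If the mock treatment lowers the rate too, rework the handling and test again. If the stained well alone falls, try expressing GFP in the mitochondrial matrix, and compare against cells without it.

Could you just use separate dishes? You could for averages, but our question needs paired values. So choose a label that passes, use it for large and small cells alike, and then do your division.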